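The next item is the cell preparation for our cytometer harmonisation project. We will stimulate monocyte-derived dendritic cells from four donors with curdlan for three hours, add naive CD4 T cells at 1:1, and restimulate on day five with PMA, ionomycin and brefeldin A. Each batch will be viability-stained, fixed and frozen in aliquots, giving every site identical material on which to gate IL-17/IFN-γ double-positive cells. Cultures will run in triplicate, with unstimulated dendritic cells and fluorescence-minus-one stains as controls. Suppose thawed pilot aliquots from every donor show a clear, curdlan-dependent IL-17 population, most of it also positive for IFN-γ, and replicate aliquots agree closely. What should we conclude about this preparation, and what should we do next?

A strong double-positive population after five days is a little surprising from naive human CD4 cells, which are reluctant to make IL-17. A few contaminating memory cells, expanded by curdlan-activated dendritic cells, could quite plausibly produce the same plots, and neither the unstimulated control nor agreement between aliquots would reveal that. But does their ancestry matter to us? The sites need identical cells containing both cytokines, and memory-derived cells would serve just as well.

It would matter more if the events weren't double-positive cells at all. Spillover or autofluorescence from curdlan-fed dendritic cells could populate that quadrant, but either should show in the fluorescence-minus-one stains. Dead cells binding both antibodies are excluded by the viability dye. An IL-17 cell stuck to an IFN-γ cell is conceivable in a clustered culture, yet most IL-17 cells would have to be paired that way and survive ordinary singlet and lymphocyte gating, consistently across aliquots and in all four donors. That seems unlikely.

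Could differences in the material later masquerade as differences between cytometers? Donors will vary, but every site receives the same batches, so we compare within each batch. Freezing could damage the staining, and dispensing could be uneven, but our pilot was read after thawing and its replicates agree. PMA will probably lower surface CD4, though it will do so equally for everyone.

We can conclude that the preparation gives a reproducible, gateable population suitable for harmonisation, while making no claim that it arose from naive cells. We should go ahead as designed, produce and freeze the batches, and send matched aliquots to the sites.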